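A mouse brain section can stay blank under two different antibodies, although denatured extracts contain the repeat protein that both should recognise. Each stain needs enough accessible target, and the protein possibly adopts a shape that hides it.

Likewise, two PCR tests of pet faeces can identify the same type of the parasite Giardia while missing another, probably because both amplify mixtures unevenly. In either case, one fault defeats both tests.

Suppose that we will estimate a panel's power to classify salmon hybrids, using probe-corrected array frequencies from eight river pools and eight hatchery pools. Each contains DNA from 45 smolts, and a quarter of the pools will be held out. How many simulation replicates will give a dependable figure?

Every replicate and holdout rests on one assay, and repetition cannot average away a common error. The pools, like the paired stains and PCRs, may all miss something present, here possibly rare alleles. Pooled typing can inflate Fst despite correction, so extra runs merely sharpen an overestimate of power.

Before choosing a replicate count, type some smolts individually and pooled, and compare Fst against the same population. Reset pooled zeros and ones to 0.025 and 0.975. Redraw each pooled frequency f from Beta(200f, 200(1 − f)), retaining the first value nearer the other population. Reduce the 200 if panel Fst falls by less than the measured inflation. Then add replicates from these adjusted frequencies until the power estimate stabilises.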